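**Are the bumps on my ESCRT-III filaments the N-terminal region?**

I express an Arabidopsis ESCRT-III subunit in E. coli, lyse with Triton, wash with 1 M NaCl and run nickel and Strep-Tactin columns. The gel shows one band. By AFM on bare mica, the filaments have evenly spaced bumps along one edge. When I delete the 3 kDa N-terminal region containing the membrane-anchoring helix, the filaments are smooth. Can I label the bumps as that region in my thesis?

**Best answer**

Not yet. Deleting a membrane anchor also removes anything it holds, and yours could hold E. coli lipid. That cargo would repeat with its binding sites, so neither the spacing nor the deletion identifies the bumps. Salt does not break hydrophobic contacts, a protein gel does not measure lipid, and lipid can apparently survive detergent lysis and two affinity columns. The evidence for such clusters is indirect, so test both constructs chemically, validating these steps for your protein.

1. Rescan without added lipid, watching for bumps that merge or spread into patches 4–5 nm thick. At 1.2 nm³ per kDa, each copy of your region occupies about 3.6 nm³. Compare that with the bumps, allowing for tip broadening.
2. Most importantly, extract each batch and a buffer blank with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by thin-layer chromatography or mass spectrometry. Check for Triton too, since it could also cluster.
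3. Assay phosphorus in the washed organic phase, which avoids counting nucleotide. Establish recovery with a lipid spike and the detection limit with standards. Estimate phospholipid per subunit as r = (moles of sample phosphorus − moles of blank phosphorus) / (fractional recovery × moles of protein), remembering that cardiolipin counts twice.
4. If you find lipid, wash the immobilized protein with CHAPS before any tag cleavage. Dialyze out the detergent, remeasure r and confirm that the protein is intact and still polymerizes.
5. Image again. Bumps that disappear after stripping and return with added lipid strongly support a lipid assignment.
6. Before comparing membrane binding, get r low and similar in both constructs, ideally below the number of binding sites, and check whether stripping shifts the apparent affinity.

If sensitive assays are negative and the bumps have a fixed, domain-sized volume, favor protein. If they fuse and you have no chemistry yet, call them "putative co-purified lipid clusters."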